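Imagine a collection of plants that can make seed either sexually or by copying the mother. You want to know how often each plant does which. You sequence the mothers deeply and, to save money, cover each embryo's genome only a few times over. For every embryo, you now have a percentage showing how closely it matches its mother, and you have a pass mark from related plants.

Before using that mark, ask whether the mother herself would pass. Some genotypes would fail against their own DNA, even at the same ploidy and depth, and with the same chemistry, as relatives that pass easily. Their clones would seem to have fathers. We do not know why this happens or how commonly, so you must measure it.

Put one to three replicates of every mother through the embryo workflow, along with known clones and sexual offspring. Score homozygous and heterozygous maternal sites separately, using at least fifty reliable SNPs of each kind. Then look at the replicates one mother at a time. Mothers that agree can share cutoffs, while a low group gets its own. Fit those cutoffs at the controls' fifth percentile, testing for a coverage effect and allowing for real clones scoring slightly below replicates.

Now passing both suggests a clone, and failing both suggests outcrossing. If an entire family fails and you have no replicates, withhold judgment. Even after recalibrating, check odd families by flow cytometry, because clones can still be missed.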